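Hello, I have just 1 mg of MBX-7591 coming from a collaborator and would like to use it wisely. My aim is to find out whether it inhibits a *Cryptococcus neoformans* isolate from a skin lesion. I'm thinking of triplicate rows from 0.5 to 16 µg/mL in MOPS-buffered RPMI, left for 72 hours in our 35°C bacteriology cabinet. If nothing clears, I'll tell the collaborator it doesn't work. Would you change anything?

Yes, spend some compound on a second plate. In broth, MBX-7591 inhibits *C. neoformans* at roughly 2 µg/mL under 5% CO2 but hardly at all in air, so your cabinet alone would miss that activity.

Seed both plates from the same suspension and use gas-permeable covers. Incubate one as planned and the other in 5% CO2, also at 35°C. Send your collaborator both minimum inhibitory concentrations, each read against its own drug-free wells, since we can't yet say which better reflects treatment. Pursue the compound if either shows useful potency.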